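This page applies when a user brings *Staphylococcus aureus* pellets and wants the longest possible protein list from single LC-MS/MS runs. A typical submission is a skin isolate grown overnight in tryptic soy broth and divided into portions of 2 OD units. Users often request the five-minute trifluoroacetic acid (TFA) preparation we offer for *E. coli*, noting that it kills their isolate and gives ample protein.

Use bead-beating by default. TFA can sacrifice around two-thirds of this species' peptide identifications without any warning from killing or yield.

1. Heat each pellet in 500 µL of 2% SDS for 10 minutes at 95 °C to denature proteins.
2. Beat with 0.1 mm silica beads three times for 45 seconds at 6.5 m/s, with 90-second pauses. Mechanical disruption matters far more than buffer choice.
3. Remove debris by spinning for 5 minutes at 10,000 × g. Confirm inactivation separately, because beating does not guarantee it.
4. Bind 20 µg of protein to 150 µg of SP3 beads in 70% ethanol. Remove SDS with three 80% ethanol washes and one acetonitrile wash.
5. Reduce, alkylate and digest with 1:50 trypsin overnight at 37 °C.
6. If the user still prefers TFA, test both preparations in triplicate from one culture, since the penalty is poorly characterised across strains and growth conditions. Match peptide loads and acquisition, and disable match-between-runs, which hides losses.
7. Approve TFA only if fully cleaved peptides, coverage and precision hold up. Hotter acid is no assured remedy, because it hydrolyses proteins.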